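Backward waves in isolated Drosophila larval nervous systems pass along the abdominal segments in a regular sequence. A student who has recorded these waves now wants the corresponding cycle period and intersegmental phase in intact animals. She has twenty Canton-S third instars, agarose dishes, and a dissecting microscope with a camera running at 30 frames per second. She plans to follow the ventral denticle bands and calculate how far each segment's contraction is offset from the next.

Start with what the camera measures. The distance between adjacent denticle bands is a segment's length, which dips once per wave. During steady crawling, segment n approximately follows

Lₙ(t) = mₙ + aₙ cos[2πf(t − nd)],

where mₙ is mean length, aₙ is amplitude, f is frequency and d is the delay per segment. The period is therefore 1/f, and neighbors differ in phase by 360fd degrees.

A bout lasting T seconds resolves frequency only to about 1/T. With one or two cycles, that spread is comparable to f itself. Yet spontaneous reversals rarely last longer, and they occupy under 1% of a larva's time. Longer filming adds fragments without lengthening them.

The stimulus must therefore persist, which rules out a poke, and stay attached to moist cuticle, which makes adhesive unreliable. A dental floss filament tied around the thorax meets both requirements, inducing 3–10 successive backward waves while leaving the abdomen free.

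Form an overhand loop from a single filament. Under the microscope, slide it onto a rinsed, blotted larva, anterior to the first abdominal band. Tighten to an indentation without cutting, shorten the ends, and leave it attached. Knot and tension need trying out: tighten slightly for slippage or absent reversals, and tie a new larva more loosely if waves cease.

Use an inverted dish thinly layered with 0.8% agarose, allow 30 seconds of settling, and film for 1–2 minutes. The equation assumes that both sides contract together, so accept only straight bouts with at least three waves.

Measure A1–A7, take f from A7's spectral peak, and calculate each segment's multitaper coherence with A7 there. Where coherence is significant, delay equals unwrapped phase in degrees divided by 360f. The slope of delay against n has magnitude d.

Expect a period approaching two seconds and about a tenth of a cycle per segment. Abdominal phases should resemble those of isolated nervous systems, a thinly supported match that the student can check against her own recordings. Report the crawling as constriction-induced, without inferring natural speed, reversal frequency or thoracic motion.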